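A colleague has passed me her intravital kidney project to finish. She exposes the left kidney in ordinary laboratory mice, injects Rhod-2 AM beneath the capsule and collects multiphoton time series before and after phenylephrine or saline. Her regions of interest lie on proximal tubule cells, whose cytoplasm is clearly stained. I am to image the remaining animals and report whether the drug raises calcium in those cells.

Injecting under the capsule is the standard shortcut, and its weakness is that collecting ducts stay nearly dark, even with an export blocker. Studying them would mean loading by micropuncture and allowing for spontaneous peaks of roughly threefold. But her cells are proximal, which is exactly what this route loads, and the staining confirms it. I will carry on with her injections unchanged. I will subtract background, normalise each trace to its predose level and compare phenylephrine with saline, using one average per animal.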